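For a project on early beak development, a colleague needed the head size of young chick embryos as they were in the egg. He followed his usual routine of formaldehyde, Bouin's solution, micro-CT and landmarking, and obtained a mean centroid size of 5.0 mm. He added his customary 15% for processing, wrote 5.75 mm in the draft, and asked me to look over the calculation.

I told him the allowance was probably too small. Soft embryonic heads can lose about a quarter of their linear size in Bouin's, and reversing a loss requires dividing by the share that remains. He should provisionally report 5.0 / 0.735, or roughly 6.8 mm, showing the working. That divisor belongs to day 10.5 mouse heads, and results vary across labs, so chicks need their own check. He should photograph submerged embryos in matching positions before and after processing, then replace 0.735 with his processed-to-fresh ratio of mean centroid sizes.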